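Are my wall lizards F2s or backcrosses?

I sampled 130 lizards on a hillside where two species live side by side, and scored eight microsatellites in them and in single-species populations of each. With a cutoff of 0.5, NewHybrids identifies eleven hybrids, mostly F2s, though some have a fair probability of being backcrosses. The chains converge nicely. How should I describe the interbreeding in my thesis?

Best answer: They may all be pure. On panels this small, coincidentally matching allele lengths can get about a tenth of purebreds classified as hybrids, despite good convergence. The rate is poorly known, so find yours: simulate purebreds from your single-species populations and run them with your cutoff. Is eleven convincingly above 130 times the proportion misclassified?

Also check that the same lizards stay flagged in subsets, with and without references, and in Structure with K = 2. Ideally, verify them with genome-wide SNPs. Meanwhile, describe them as candidates and say that interbreeding is unproven.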